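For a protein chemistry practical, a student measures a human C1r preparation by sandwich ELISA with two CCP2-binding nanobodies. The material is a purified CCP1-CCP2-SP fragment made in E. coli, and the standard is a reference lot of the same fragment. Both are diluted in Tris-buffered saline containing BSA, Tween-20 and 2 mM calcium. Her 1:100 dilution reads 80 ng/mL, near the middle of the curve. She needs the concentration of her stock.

Question 1: When can nanobodies like these overlook C1r that is present?

Answer: The risk arises in samples such as serum, where calcium holds C1r, C1s and C1q together as C1. Assembly is thought to block access to CCP2, even for binders with high affinity for purified protein. Dilution alone is unreliable in that setting, so samples and standards are prepared with 5 mM EDTA to separate the components.

Question 2: Does the calcium in this student's buffer call for that change?

Answer: No. Her sample is a purified bacterial product, so it contains neither C1q nor C1s. The fragment also lacks the N-terminal domains through which C1r joins those partners. C1 cannot form, and her sample presents the same epitopes as her standard. She can keep her buffer.

Question 3: What should she report?

Answer: She should multiply the reading by the dilution factor in the normal way. Multiplying 80 ng/mL by 100 gives 8,000 ng/mL, or 8 µg/mL of fragment. As with any ELISA, she should make sure that blanks are low, replicates are close and a second dilution gives a similar stock concentration.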